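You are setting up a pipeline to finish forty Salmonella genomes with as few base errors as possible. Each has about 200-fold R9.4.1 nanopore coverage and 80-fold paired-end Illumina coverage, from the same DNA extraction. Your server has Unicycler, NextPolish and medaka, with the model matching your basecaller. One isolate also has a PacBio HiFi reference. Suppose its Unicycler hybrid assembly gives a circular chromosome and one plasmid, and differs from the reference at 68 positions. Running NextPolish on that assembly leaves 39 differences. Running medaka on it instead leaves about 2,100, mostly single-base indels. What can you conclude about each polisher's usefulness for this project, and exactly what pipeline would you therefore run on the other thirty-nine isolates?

NextPolish took the assembly from 68 differences to 39, while medaka took it to about 2,100. A few errors in the HiFi reference could affect the small counts, but cannot explain that increase. The medaka model matches, coverage is ample, and the shared extraction makes biological differences between the read sets unlikely.

The single-base indels suggest a simpler explanation. Unicycler builds most of its hybrid sequence from accurate Illumina contigs. Medaka rewrites that sequence using nanopore evidence, bringing in the homopolymer errors characteristic of R9.4.1. So NextPolish helps on this isolate, and medaka is a poor final step.

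Does that make medaka useless earlier in the pipeline? The comparison never tested that. What matters is which errors remain after short-read polishing. Scattered indels in unique sequence are easy to repair with 80-fold Illumina coverage, so most of those 2,100 should be reversible. The 39 that survived NextPolish are probably concentrated in repeats, such as ribosomal operons, where short reads cannot tell the copies apart. Long reads can anchor outside those repeats, allowing medaka to restore the differences between copies.

Medaka could therefore be fixing a few dozen stubborn errors while adding two thousand easy ones. Some new indels will land in repeats too, but repeats are a small part of the genome, and a homopolymer shared by all copies can be corrected even with ambiguously placed reads. I expect the trade to be favourable, with a second short-read round catching errors exposed by improved alignment.

For the other thirty-nine, I would run Unicycler, then medaka once, then two rounds of NextPolish with the Illumina reads, remapping between rounds. My single check before launching the batch would be to run that exact pipeline on the reference isolate, retaining medaka only if the final count falls below 39. I am very confident that short-read polishing belongs last, and moderately confident that medaka will earn its place before it.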